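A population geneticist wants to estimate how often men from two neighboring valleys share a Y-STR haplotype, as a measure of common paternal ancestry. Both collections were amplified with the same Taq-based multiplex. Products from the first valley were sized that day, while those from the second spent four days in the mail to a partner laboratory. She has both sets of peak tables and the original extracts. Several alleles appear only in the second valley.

Reamplify the mailed samples before calculating haplotype sharing, and either size them immediately or add EDTA to about 3 mM before shipping. This follows from how a peak gets its length.

Copying the template yields a strand of length N−1. Taq adds an untemplated A, giving N, the size that the allele bins expect. While enzyme and free magnesium remain, a second addition can turn N into N+1.

Each molecule gained by N+1 is lost from N. Since peak height H tracks abundance, the converted fraction is

f = H(N+1)/[H(N) + H(N+1)].

Within a few warm days, f can approach one at susceptible loci, leaving a single clean peak of the wrong size. Screening for split peaks therefore fails. Haplotypes match only if every locus matches, so one shifted locus could erase all sharing between the valleys.

EDTA binds the magnesium and holds f steady. Susceptibility depends on the primers and master mix, so check it by comparing stored aliquots with a fresh run. If f rises only without EDTA, continued enzyme activity is the likely cause.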